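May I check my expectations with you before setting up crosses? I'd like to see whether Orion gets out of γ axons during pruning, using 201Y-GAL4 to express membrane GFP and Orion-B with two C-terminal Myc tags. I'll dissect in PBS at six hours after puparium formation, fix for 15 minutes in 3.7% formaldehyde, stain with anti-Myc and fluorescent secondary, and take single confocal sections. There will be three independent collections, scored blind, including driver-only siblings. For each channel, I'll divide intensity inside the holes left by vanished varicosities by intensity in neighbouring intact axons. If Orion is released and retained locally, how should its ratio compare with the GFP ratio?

Your comparison uses membrane GFP to report how much axonal material and optical spillover remain in each hole. Taking a ratio within each channel cancels differences in expression and brightness, so Orion confined to axons should fall roughly as GFP does.

Additive background does not cancel, however, and nonspecific anti-Myc staining would push the Orion ratio towards one. To mimic release, it would have to be an appreciable fraction of the axonal signal from an overexpressed protein. Your driver-only siblings measure that background in the same structures, so you can subtract it before dividing. The tag itself is an unlikely source of export, since two short Myc epitopes provide no secretion signal, and the antibodies are applied after fixation.

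The channels could also differ because GFP outlines membranes while Orion occupies vesicles, or because GFP fades in engulfed debris. Membrane signal at the rim would tend to raise the GFP ratio, working against your prediction. Debris retaining Myc could contribute occasional puncta, but is less likely to produce consistent staining across many holes. Single sections, with measurements kept inside the rims, limit the contribution from neighbouring axons.

If Orion is released and retained locally, its hole-to-axon ratio should be higher than the GFP ratio. GFP should drop towards background in the holes, while Myc remains above the driver-only level. The Orion ratio need not exceed one. That result would support local release of the expressed Orion-B, and the crosses are suitable as planned.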